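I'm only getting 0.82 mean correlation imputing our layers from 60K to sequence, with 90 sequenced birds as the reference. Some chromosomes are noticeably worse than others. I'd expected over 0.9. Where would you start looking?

I'd start by splitting accuracy by chromosome and minor allele frequency (MAF). My best bet is that microchromosomes and rare variants are pulling down the mean. With 90 reference birds, 0.82 across all variants is plausible, and 0.9 may be realistic only for common ones.

These are the causes I'd check, in order:

- Microchromosomes recombine more per Mb, and the smallest are poorly covered by the chip. If chromosomes 1 to 5 are near 0.9 and accuracy falls with size, this is your explanation. Use a chicken genetic map if your software accepts one, since the usual default of 1 cM per Mb is much too low. Assess chromosome 16 separately, and code hens as haploid on Z.

- The reference may be too thin. If accuracy is good above a MAF of 0.05 but poor below, filter out rare variants or add birds. If particular lines or families are poor, sequence their key sires first.

- The settings may not suit layers. In Beagle, try ne values of 100, 1,000 and 10,000, particularly in older versions that don't estimate it automatically.

- Map or allele errors show up as sharp local dips when you plot accuracy along a chromosome. Put both datasets on the same assembly, compare chip and sequence calls in birds with both, and fix or remove discordant markers. If a dip remains, count sequence variants and chip markers per Mb, since it may be a duplicated or highly polymorphic stretch with too few markers to distinguish haplotypes. Flag such stretches as unreliable, though they are unlikely to explain your low overall mean.

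- Reference genotypes may be noisy if depth is below about 8 to 10x. Refine them from genotype likelihoods before phasing.

Test changes on one large and one small chromosome, masking five to ten birds at a time, since holding out more shrinks the reference and understates accuracy. Also check how your 0.9 benchmark was calculated, because correlations per bird usually run higher than those per variant.

If tuning gains little, keep variants with an estimated imputation r² above about 0.8 for now, and put the next budget into more reference birds at moderate depth.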